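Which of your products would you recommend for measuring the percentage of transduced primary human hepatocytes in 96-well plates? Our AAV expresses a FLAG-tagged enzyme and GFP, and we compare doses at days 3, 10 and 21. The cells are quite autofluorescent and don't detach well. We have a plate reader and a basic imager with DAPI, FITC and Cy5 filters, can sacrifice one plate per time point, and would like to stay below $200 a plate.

I don't sell products, but I'd use in-well anti-FLAG immunofluorescence on your imager. It detects the enzyme itself, needs no detachment, and the Cy5 channel avoids most hepatocyte autofluorescence. A plate reader can't give percent positive.

- Fix in 4% PFA for 15 minutes, permeabilise with 0.1% Triton and block with 3% BSA.
- Apply Sigma's M2 anti-FLAG at about 1:500 overnight, then an Alexa Fluor 647 anti-mouse secondary at 1:1,000 with DAPI.
- Set thresholds from untransduced wells at each time point, and count binucleate hepatocytes once.

At 50 µL per well, this should cost well under $200 a plate, although the initial vials cost more. Treat GFP as a cross-check, since autofluorescence hides dim cells. If FLAG is faint on day 3, try tyramide amplification across all time points.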